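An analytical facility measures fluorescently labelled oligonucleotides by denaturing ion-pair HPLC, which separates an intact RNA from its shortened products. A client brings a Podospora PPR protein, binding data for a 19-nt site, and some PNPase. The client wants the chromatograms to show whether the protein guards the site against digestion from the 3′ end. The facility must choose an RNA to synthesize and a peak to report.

Most people would first add a long 3′ flank and look for the peak of a stalled product. Consider, though, what each molecule must do to reach the detector.

Suppose a fraction b of the RNA is bound and all free RNA is digested. PNPase can start on an exposed tail whether or not the site is occupied. If it then stops at the protein with probability s, the product yield is roughly b × s. A processive enzyme may displace the protein, making s nearly zero even when b is high. Some 8 nt of tail can suffice.

Now end the RNA 0–1 nt after the site. The protein covers the place where digestion must start. If it keeps that end covered with probability p, intact yield is roughly b × p, and success no longer requires stopping a moving enzyme. Because contaminating nucleases also remove RNA, the quantity to report is:

Survival = intact peak area with protein and PNPase ÷ intact peak area with protein alone.

Accordingly, synthesize the longest native version of the site, roughly one nucleotide per repeat, with a 5′ label, 0–2 nt upstream and a 3′ hydroxyl. Initially, bind trace RNA to about 1 µg protein in 15 µL for 20 minutes on ice. Treat with 0.2 µg PNPase, 2 mM magnesium and 2 mM phosphate for 30 minutes at 25°C. Quench and inject equal amounts. Survival may be partial.

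An unchanged peak could also mean inactive enzyme, so require digestion when BSA is substituted, digestion of a similar nonbinding RNA despite the protein, and survival that increases with dose. No survival could mean low b, which a gel shift on the same RNA tests.

An intact RNA reveals no boundary. For that, try Dis3 with flanks of about 9 nt upstream and 12 nt downstream, expecting 9 + 19 + 3–5, or 31–33 nt.

This model is inferred from one protein, and findings vary between laboratories. Test it by also digesting a tailed version with PNPase.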